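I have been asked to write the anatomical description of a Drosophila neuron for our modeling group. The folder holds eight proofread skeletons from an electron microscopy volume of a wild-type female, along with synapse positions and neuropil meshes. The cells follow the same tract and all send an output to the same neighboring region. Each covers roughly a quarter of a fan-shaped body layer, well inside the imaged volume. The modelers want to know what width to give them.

My first thought is whether a quarter of a layer could be an underestimate. I would worry about that if these were images from a single split-GAL4 line. There is limited evidence that a line can shorten the neurons it labels, and then every additional brain would repeat the defect, however bright the staining. I would have to see whether familiar types were also short in that line and find my cell in another genotype.

But these skeletons come from electron microscopy of a wild-type fly. There was no driver to disturb their growth, and this is just the sort of source I would have used for confirmation. They are also proofread and clear of the volume's edges.

So I will proceed normally. I will divide each arbor's width by the layer's width, mark its edges on the mesh, and report the mean and range for eight cells from one animal. Partial coverage is ordinary for columnar neurons. The modelers can use the measured widths as they stand.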